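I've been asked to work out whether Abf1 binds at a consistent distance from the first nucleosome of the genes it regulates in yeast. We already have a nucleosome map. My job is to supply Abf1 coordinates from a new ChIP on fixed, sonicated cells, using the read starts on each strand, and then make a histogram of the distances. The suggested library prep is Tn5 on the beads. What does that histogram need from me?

Every distance will inherit the uncertainty in my Abf1 coordinate, so the library choice comes first. I need forward 5′ ends to the left of the protein and reverse ends to the right. Ligation preserves that arrangement because it makes no new cuts. On-bead tagmentation puts many ends on the wrong side and favors Tn5's preferred sequences. The clearest evidence is for Ume6, and Abf1 appears similar, so I should expect it here.

How much error this adds to coordinates isn't established. I therefore couldn't simply subtract a known amount from the histogram's width and call the rest biology.

I'll sonicate to 100–500 bp, immunoprecipitate and ligate adapters. I'll plot each strand around strong, isolated motifs at both 200 bp and 2 kb, since the narrow view hides shoulders. Then I'll move each strand inward by half the separation between the peaks and measure from the summits to the nucleosomes.

If the question narrows to differences of a few bases, I'll use ChIP-exo 5.0. For this histogram, I'm ordering ligation reagents.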